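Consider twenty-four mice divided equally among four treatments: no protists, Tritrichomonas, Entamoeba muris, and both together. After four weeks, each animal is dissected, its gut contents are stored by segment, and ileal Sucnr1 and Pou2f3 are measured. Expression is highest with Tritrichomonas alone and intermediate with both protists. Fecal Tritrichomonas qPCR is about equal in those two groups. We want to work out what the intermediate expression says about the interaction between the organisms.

Begin with how each number arises. Let B be the cecal Tritrichomonas burden. Resident protists release succinate, which stimulates tuft cells, so as a working approximation among colonized mice:

log expression = a + b log B + cG + dS + error.

Here G marks co-infection and S marks sex. The amoeba can lower expression by reducing B, or by another route, represented by c.

Fecal copies arise differently. Write F = sB, where s describes shedding and need not be constant. If B halves while s doubles, F is unchanged. Substituting gives:

log expression = a + b log F − b log s + cG + dS + error.

Since s is unmeasured, a group difference in shedding gets absorbed into c. Fewer protists then look like suppression or altered metabolism.

Other proxies do not remove the problem. Ileal qPCR is noisy and prone to failure. Cecal succinate reflects production, consumption and absorption, and can stay high as expression drops. We must therefore measure B itself.

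1. Extract about 150 mg of cecal contents from every mouse, using bead-beating, 95°C for five minutes, and bead-beating again.
2. Make ribosomal DNA amplicon standards for both protists. A base pair weighs about 660 g/mol, so copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × base pairs). Dilute downward from 10⁷ copies.
3. Calculate B as copies per reaction × dilution factor × (elution volume/template volume)/grams extracted. Leave it in copies, since DNA per organism varies.
4. Plot expression against B and F separately, then fit the first equation.

Lower B with c near zero supports a burden explanation. A clearly negative c, where burdens overlap, suggests something additional. With six mice per group, inspect its confidence interval.

Finally, verify cell numbers on whole DCLK1-stained distal rolls by sex, and test responsiveness with four weeks of 100 mM succinate water, with and without E. muris. That dose may conceal partial inhibition. The model has limited, correlational support, so even a good fit leaves microbiota changes and reduced ileal succinate possible.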